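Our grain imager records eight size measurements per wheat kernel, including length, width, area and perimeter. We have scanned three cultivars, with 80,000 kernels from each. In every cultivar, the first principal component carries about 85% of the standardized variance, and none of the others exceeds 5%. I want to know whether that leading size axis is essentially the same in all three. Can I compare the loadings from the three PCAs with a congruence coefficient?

Yes, you can. That comparison becomes misleading when separate PCAs absorb appreciable sampling noise, or when several retained components can be rotated into mixtures of shared and group-specific patterns. Identical components then often fall below .95, and it is better to fit the groups jointly and measure the cost of forcing equal loadings.

You have one dominant axis estimated from 80,000 kernels per cultivar. Its sampling error is negligible, and a single component leaves nothing to rotate. The ordinary analysis will answer your question.

1. Remove imaging failures, such as touching kernels and debris, using the same rules for all cultivars. Make sure the eight measurements have the same definitions and order in each file.

2. Standardize the measurements within each cultivar and run its PCA. Keep the first component, checking that it still dominates after cleaning.

3. Calculate its loadings by multiplying the eigenvector by the square root of its eigenvalue. The sign is arbitrary, so orient each vector to give area a positive loading.

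4. For each of the three pairs of cultivars, compute Tucker's congruence, φ = Σaⱼbⱼ/√(Σaⱼ²·Σbⱼ²), where aⱼ and bⱼ are their loadings on measurement j.

5. Read .95 or higher in the conventional way, as essentially the same pattern. A lower value here reflects a real difference between the scanned lots, because neither sampling noise nor rotation can account for it.

6. Plot the loadings side by side. Size axes with all-positive loadings tend to have high congruence, and the plot will reveal whether an individual measurement behaves differently.

Report the loadings, explained variances, kernel counts and three coefficients. Your conclusion will concern how the measurements vary together. If you also want to know which cultivar has larger kernels, compare the original measurements, since standardizing removes the means.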